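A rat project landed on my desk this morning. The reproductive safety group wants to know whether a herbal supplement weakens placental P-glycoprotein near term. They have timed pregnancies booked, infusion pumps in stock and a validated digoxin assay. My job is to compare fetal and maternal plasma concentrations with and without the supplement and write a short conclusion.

A quick "no effect" from digoxin could wrongly clear this supplement. Rats, like mice, have two syncytial layers coupled by gap junctions. In mice, slender drugs with low membrane permeability apparently use those channels to dodge the P-gp between the layers. I therefore want something wide and lipophilic, so I'll infuse paclitaxel to steady state. For both groups, I'll dialyse fetal and maternal plasma and multiply each concentration by its free fraction before dividing. Applying this to rats is my inference, so I'll first confirm that a known inhibitor raises the ratio.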